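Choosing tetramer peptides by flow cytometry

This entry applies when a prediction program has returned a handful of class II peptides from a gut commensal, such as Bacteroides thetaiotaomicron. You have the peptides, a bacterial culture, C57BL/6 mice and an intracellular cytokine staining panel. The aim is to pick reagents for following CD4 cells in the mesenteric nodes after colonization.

1. Immunize each group subcutaneously with one peptide (100 µg) and 25 µg LPS in incomplete Freund's adjuvant, keeping an adjuvant-only group. Priming with whole bacteria probably divides the response among many epitopes, which can leave a good one indistinguishable from background events.
2. Collect draining nodes and spleen on day 12, when the specific cells have expanded.
3. Culture CD4 cells and naive presenting cells separately with whole killed bacteria, peptide (25 µg/mL), irrelevant peptide, medium and a positive control. The bacterial culture matters most, because it asks whether the epitope is produced from the organism itself.
4. Allow several hours for processing before adding brefeldin A, which can hinder presentation. Pilot the timing and bacterial dose, since the supporting evidence is limited to ELISpot with one species.
5. Subtract the medium value from each IFN-γ-positive frequency. Accept candidates that beat adjuvant-only mice with both peptide and bacteria. A bright peptide response alone establishes only immunogenicity.
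6. Make two tetramers if possible, and compare enriched CD44-high CD4 binders in colonized and sham mice. Only this shows that colonization primes them.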